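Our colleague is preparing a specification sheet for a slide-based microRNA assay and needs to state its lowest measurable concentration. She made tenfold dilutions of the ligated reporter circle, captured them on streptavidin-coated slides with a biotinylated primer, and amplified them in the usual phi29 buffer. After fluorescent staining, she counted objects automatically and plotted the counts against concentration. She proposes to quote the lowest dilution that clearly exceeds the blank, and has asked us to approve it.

Repeat the dilutions with 15% PEG 4000 in the phi29 reaction before setting any limit. Replace 15 µl of water in each 50 µl mix with 50% PEG stock, and amplify for two hours at 37 °C.

Her present conditions let the DNA spread into weak, uneven smears. Many fall below threshold, and those with several peaks can register as several objects. A limit derived from them would partly reflect poor visibility and would probably understate the assay's potential sensitivity. PEG gives close to one intense, round object per captured circle. Compaction oligonucleotides would recover far fewer.

Support for exactly 15% comes from a single kind of slide, so she should first inspect counts, brightness and roundness at 0, 10, 15 and 20%. She should then rerun the blanks and standards and confirm a log-log slope near one. A working range around 1 fM to 10 pM is plausible, depending on her chambers.

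That limit will describe circles. Quoting it for microRNA also requires calibrating ligation losses and accounting for capture of only about half.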